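A plant geneticist would naturally assume that whole-looking chromosomes have been repaired. Yet I read that in some Arabidopsis mutants they look intact at the first meiotic division and fragment at the second, probably because sister chromatids hold the broken pieces together until they separate. An inspection that puts no demand on a part can't reveal its failure.

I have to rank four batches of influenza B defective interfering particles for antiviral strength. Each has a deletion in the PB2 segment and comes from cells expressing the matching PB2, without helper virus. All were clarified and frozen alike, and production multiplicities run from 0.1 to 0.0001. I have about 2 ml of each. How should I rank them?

The handiest measures would come from a setting that never calls on the part I care about, and such measures pass good and bad material alike. Plaques on producer cells are my first division, and competition with intact virus is my second. Waiting longer won't help me, though, since I need different cells.

Supplied PB2 makes the interfering segment optional. In influenza A, very low multiplicity can preserve plaque and haemagglutination titres while interfering RNA falls and suppression weakens over tenfold, probably because segment-free particles multiply. For B, that's only a suspicion.

I'll rank by suppression in non-complementing cells at a challenge multiplicity of 0.01, and measure deletion-junction RNA against two essential segments. If I'm right, both should fall in the 0.0001 batch further than its titres do.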